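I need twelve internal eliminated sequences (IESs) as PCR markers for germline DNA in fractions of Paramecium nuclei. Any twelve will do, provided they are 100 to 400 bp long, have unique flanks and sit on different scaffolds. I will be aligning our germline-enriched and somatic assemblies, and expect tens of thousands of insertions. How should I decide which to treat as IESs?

The natural choice is a strict structural filter, and such filters sacrifice real cases with unusual structures. Here, two IESs a few retained bases apart merge into one alignment gap and generally fail a single-deletion test. Anyone compiling a full inventory must therefore re-examine rejects and read-only sites as possible pairs.

You may well lose those pairs too, but omissions matter only when the answer depends on completeness or representativeness. Yours needs twelve usable elements out of thousands. Realign each insertion locally, consider equivalent gap placements, and keep it if one TA-bounded deletion restores the somatic sequence. Then choose your twelve by length, flanks and scaffold.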